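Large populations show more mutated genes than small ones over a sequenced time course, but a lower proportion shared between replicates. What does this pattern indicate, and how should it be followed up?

Most likely it reflects greater mutation supply and clonal interference. Large populations carry more transient lineages and hitchhikers, which lengthen gene lists and dilute overlap even when the same genes win. It doesn't yet show that adaptation is less repeatable.

1. Match depth, calling thresholds and sampling generations, since better detection also lengthens lists.
2. Report overlap with and without mutations seen at only one time point in a population, filtering before grouping by gene. Sparse sampling can lose real adaptation this way, so also compare at one common time point, weighting genes by mutation frequency. If the gap closes, rare or transient variants probably explain it.
3. Check unusually long lists for mutator alleles, such as in mutS or mutL, and compare with and without those populations.
4. Compare overlap with random lists of matching size, allowing for gene length, though this won't undo dilution by transients.

If the gap persists among successful mutations, large populations may be taking more varied routes. Test that by grouping genes into pathways and competing reconstructed mutants.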